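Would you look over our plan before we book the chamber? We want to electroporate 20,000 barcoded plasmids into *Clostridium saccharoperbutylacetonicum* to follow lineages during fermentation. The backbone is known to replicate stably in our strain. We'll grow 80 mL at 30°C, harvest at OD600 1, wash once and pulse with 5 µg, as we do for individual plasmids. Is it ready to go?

People usually ask first whether the replicon works in the host, and you've settled that.

I'm less sure about carrying a dense harvest over to a job that needs so many separate uptake events. Transformability can change as a culture ages, and a method can lose most of its potential yield while still supplying individual clones. You could end up with a few thousand founders, and mistake missing barcodes for lineages that died out.

In *C. acetobutylicum*, a protocol built on harvesting at OD600 0.2–0.25 and washing twice can raise yields enormously. Nobody has established why, and reports are mixed even there, so your species needs its own test.

Before using the pool, grow 400 mL to OD600 0.2–0.25 alongside your usual 80 mL, and add an intermediate density if you can. Wash each twice in cold anaerobic buffer, equalise the final cell concentrations, and use the same control plasmid and recovery time throughout. Adopt whichever does best, and plan enough pulses for about 200,000 transformants.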